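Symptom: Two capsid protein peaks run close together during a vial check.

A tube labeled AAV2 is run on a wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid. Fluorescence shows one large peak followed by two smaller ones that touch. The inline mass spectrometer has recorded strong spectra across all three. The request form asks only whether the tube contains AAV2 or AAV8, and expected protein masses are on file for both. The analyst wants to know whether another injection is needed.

**Action:** Deconvolute the spectra you already have and match the intact masses to the two candidates.

1. Average the spectra across each peak, including the region where the smaller peaks meet.
2. Deconvolute over a mass range covering VP1, VP2 and VP3.
3. Compare with the expected values at your usual tolerance, allowing for known processing such as N-terminal methionine removal and acetylation.
4. Report the serotype that matches. Investigate further if neither fits or both appear.

**When touching peaks matter:** They cause trouble when fluorescence areas are converted into AAV2 copy numbers. At 60 °C, part of VP1 can be assigned to VP2, leaving their ratio at around half its value on a cool column. That job calls for a separation near 25 °C.

**Why this run is adequate:** The form requests identity alone, which depends on masses and uses no peak areas. The spectrometer tells VP1 from VP2 even when they elute together. Keep the 60 °C method and its shorter run time. No further injection is needed.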